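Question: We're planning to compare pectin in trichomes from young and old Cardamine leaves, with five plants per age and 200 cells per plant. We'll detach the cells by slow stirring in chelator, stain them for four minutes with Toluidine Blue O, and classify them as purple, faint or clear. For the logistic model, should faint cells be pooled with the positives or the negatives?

Best answer: Either choice assumes that the reaction has finished, although you are briefly treating whole, carefully handled objects. Their outer layers can limit entry, and the least permeable then give the weakest response. Sprayed jasmonate hormone, for example, can fail to restore fertility to plants lacking it, possibly because closed buds keep it from the anthers.

Your faint class might therefore mean "dye still arriving". If old walls are tighter, the model could report an age-related loss of pectin that doesn't exist.

That is only a suspicion for Cardamine. In Arabidopsis, though, stirred trichomes are mostly pale at five minutes and should be given about an hour, whereas vortexed ones stain straight away, probably owing to wall damage. Before pooling anything, record all three classes at 5, 30, 60 and 120 minutes in 0.01% dye, kept dark. Run the experiment at a time when the purple fraction is steady at both ages, and model that fraction, reporting faint cells separately.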